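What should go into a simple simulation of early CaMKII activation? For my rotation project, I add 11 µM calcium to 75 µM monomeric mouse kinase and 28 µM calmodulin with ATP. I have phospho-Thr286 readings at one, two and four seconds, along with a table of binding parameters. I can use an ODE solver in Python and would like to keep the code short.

Most people would first get fully loaded calmodulin from the Adair-Klotz equilibrium equation and let only that species bind kinase. With so little calcium and time, this can overshoot by a factor of a hundred or more. The binding restriction alone lowers output severalfold, but assuming equilibrium raises it far more, probably because the quick N-lobe and sluggish C-lobe are rarely occupied together.

For short code, keep the kinetics and load each lobe's two ions as a unit. That gives four states: empty, N-loaded, C-loaded and full. Write rate equations for each, both free and attached to kinase, with thermodynamically consistent affinities. Remove two free ions whenever a lobe fills, and return them when it empties. Allow the complexes to pair, then phosphorylate at around 1 per second when full and 10 to 20 times slower when half loaded. Full species above 2.75 µM in total indicate a bug.

Expect this to run roughly 10 to 60% above a nine-state model that adds ions singly. These margins only compare well-mixed monomer models, so check against your three readings.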